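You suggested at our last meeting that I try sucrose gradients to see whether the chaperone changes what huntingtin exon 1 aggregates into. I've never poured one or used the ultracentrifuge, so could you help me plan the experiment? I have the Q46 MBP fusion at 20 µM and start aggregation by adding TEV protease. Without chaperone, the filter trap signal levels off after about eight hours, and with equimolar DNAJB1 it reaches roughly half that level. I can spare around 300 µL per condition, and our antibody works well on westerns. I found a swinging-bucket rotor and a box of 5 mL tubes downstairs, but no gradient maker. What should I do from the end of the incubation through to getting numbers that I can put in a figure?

1. Incubate with and without DNAJB1 for eight hours, include an uncleaved control, then chill. Save 30 µL as input.
2. Dense oligomers may sediment with fibrils in sucrose, so first pellet fibrils from 150 µL in plain buffer (100,000g, 30 minutes). Check that this clears preformed huntingtin fibrils. Quantify supernatant against input.
3. Layer 0.9 mL each of 50, 40, 30, 20 and 10% sucrose in reaction buffer, heaviest first. Prepare these the day before, as overnight refrigeration smooths the gradient.
4. Immediately load 100 µL each of supernatant and unspun reaction on separate gradients. Have an experienced user check tube compatibility, fill height, balance and bucket seating for both spins.
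5. Try 113,000g for four hours at 4 °C, braking gently.
6. Take twelve equal fractions from the top and resuspend the pellet.
7. Run westerns and filter traps, since aggregates stick in gel wells.
8. Plot percentage pelleted and each fraction's percentage of total signal, separately by assay, across three experiments.

Extra mid-gradient signal with DNAJB1 suggests smaller assemblies, and bottom signal from the supernatant suggests dense oligomers (check by EM). If all aggregates pellet, shorten the gradient spin.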